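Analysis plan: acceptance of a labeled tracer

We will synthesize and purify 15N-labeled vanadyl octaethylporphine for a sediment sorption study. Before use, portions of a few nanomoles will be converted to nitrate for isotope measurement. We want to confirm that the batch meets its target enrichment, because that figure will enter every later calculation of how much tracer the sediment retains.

The purified tracer will be digested without UV pretreatment. Persulfate at 0.05 M in 0.5 M NaOH gives near-complete conversion of this compound's nitrogen to nitrate on its own. The conventional 6 h irradiation would add time and solvent, whose unlabeled nitrogen dilutes the label and enlarges the blank correction.

1. We will fix the acceptable enrichment range before measuring anything.

2. Replicate portions will be dried under high-purity N2. Loads will stay small, as full conversion of heavy organic loads remains to be shown.

3. The oxidant will contain 1.35 g recrystallized K2S2O8 and 2.0 g NaOH per 100 mL. No other formulation will be substituted, because a low yield without UV has been reported for a less alkaline recipe.

4. Vials will be autoclaved for 55 min at 120°C, an initial setting that comes from bulk particle digestion.

5. Blanks will follow the whole procedure, including chromatography. We expect roughly 0.13 nmol N from each mL of organic solvent, plus the reagent contribution.

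6. We will measure nitrate amount, N, and 15N atom fraction, F, using standards suited to the enrichment. With Nb and Fb for the blank, the tracer's atom fraction is (NF − NbFb)/(N − Nb). Yield is (N − Nb) divided by four times the moles of porphyrin taken.

7. Pigment later extracted from sediment will be treated as a natural extract and will receive 6 h of UV in dichloromethane. To learn whether that can stop, we will split an extract at working load, irradiate half the aliquots, and dry and digest both sets together with separate blanks. UV will be withdrawn only if corrected yield and isotopic composition both agree within the precision the sorption calculation needs.

The tracer batch itself will be accepted if its unirradiated digests give a corrected enrichment within the preset range.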